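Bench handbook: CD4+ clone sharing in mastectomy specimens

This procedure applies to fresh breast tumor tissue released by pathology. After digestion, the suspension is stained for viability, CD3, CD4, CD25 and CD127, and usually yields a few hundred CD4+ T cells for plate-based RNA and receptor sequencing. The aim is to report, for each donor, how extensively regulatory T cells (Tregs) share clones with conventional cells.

The usual instinct is to count every CD127+ cell as conventional, which can inflate sharing here.

1. Index-sort all CD4+ T cells, so each receptor stays linked to its staining.
2. Keep CD25-negative, CD25+CD127-low and CD25+CD127+ cells apart, because the last can resemble activated Tregs.
3. Compare FOXP3, CCR8, LAYN and CTLA4 across all three, because that resemblance is not established for every tumor.
4. Report each pairing's shared clones and those common to all three, because much apparent Treg–conventional sharing may involve only the two CD25+ groups.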